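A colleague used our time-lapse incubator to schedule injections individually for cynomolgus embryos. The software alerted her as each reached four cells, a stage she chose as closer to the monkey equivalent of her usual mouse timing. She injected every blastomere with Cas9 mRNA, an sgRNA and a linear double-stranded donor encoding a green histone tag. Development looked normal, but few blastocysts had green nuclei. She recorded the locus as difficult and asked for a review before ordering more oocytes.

The detail that stands out is that these monkey embryos had already cleaved twice. The mouse benefit from later injection does not appear to carry over to cynomolgus embryos, even with a shift towards their genome activation. Expect zygotes to do best, 2-cell embryos much worse and 4-cell embryos worst. The locus has not yet had a fair test.

Injecting every blastomere does not ensure a rescue. For n independent cells with success rate p, the positive fraction is 1 − (1 − p)^n, and p can fall enough to cancel the extra chances. Cleaving monkey embryos may lack the long G2 and open chromatin of mouse 2-cell embryos, although that explanation is untested.

I recommend repeating the work as follows.

1. Change the timing first. Review the images from about six hours after sperm injection, and inject 1–3 pl when two pronuclei are visible.
2. Load Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl, with homology arms of roughly 800 bases.
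3. Supplement this with CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl apiece. This temporarily restrains microhomology-mediated end joining, leaving more breaks for homology-directed repair. About half again as many positives is a reasonable hope.
4. Allocate embryos from each collection to POLQ or control guides, and compare within collections across three or more rounds.
5. Measure POLQ knockdown by quantitative RT-PCR.
6. Score green blastocysts against all injected embryos, so that toxicity counts, and sequence both junctions.

The evidence on stage is narrow, the best hour within the zygote stage is unknown, and Cas9 protein or other donors could behave differently. She should return to later injection only if it wins against a parallel zygote group. Support in monkeys extends only to cultured embryos, and the knockdown's genomic safety has barely been examined.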